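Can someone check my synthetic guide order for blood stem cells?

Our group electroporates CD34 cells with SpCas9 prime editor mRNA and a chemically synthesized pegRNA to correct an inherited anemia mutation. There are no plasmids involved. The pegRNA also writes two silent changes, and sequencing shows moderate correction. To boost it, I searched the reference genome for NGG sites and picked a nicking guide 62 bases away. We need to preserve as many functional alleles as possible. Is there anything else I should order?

Ordering only that guide would commit you to nicking unedited alleles before you had looked properly for an alternative. Its nick can coincide with the pegRNA's and generate indels. Guides specific to the edited product, called PE3b, mostly avoid this. Your search could miss them because the reference lacks your silent changes and because you excluded NAG. SpCas9 recognizes NAG weakly however it is delivered, and that can be enough for the second nick.

Start by assembling the patient allele and the full product, with all three changes. Along the product strand opposite the pegRNA protospacer, collect 20-base targets followed by NGG or NAG. Any whose protospacer differs from the patient allele, or whose PAM is new, is a PE3b candidate. No separation between nicks is too small.

Buy those first. The most promising have a newly formed PAM or differences in the ten or so bases nearest it. Other things being equal, take NGG, but remember that an NGG made from NAG was already somewhat targetable. Complete the order with ordinary NGG guides nicking 40–100 bases to either side, including your current pick. Synthetic guides need no leading-G adjustment for U6.

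Then set an indel ceiling and electroporate replicates, with untreated cells and a pegRNA-only arm. That arm is essential because the case for NAG rests on very little evidence. Your silent changes may help selectivity if the guide covers them, but they cannot guarantee activity.

Score the fraction of correct, indel-free reads and calculate (treated − baseline)/(1 − baseline). Discard guides above the ceiling or no better than the pegRNA alone, then choose by correction divided by indels. If all are discarded, go without a second nick.

If the outcome is clean but too low, test non-nicking guides with 14–15-base spacers on either strand, around 30–60 bases from the pegRNA, and confirm that indels stay down.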